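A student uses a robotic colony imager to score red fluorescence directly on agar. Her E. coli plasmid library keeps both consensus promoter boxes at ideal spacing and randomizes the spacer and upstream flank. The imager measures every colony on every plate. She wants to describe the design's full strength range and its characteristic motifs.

Why might imaging every colony be insufficient? Most near-optimal variants may never form colonies, so survivors can understate the maximum and favor motifs that curb transcription.

Would weakening translation guarantee their recovery? No, because transcription or the transcript may be harmful, although the mechanism is unsettled.

How can she check her system? She should clone poorly spaced and boxless controls in parallel, matching DNA and cells across replicate assemblies, then compare colony counts and several dozen sequences per library. Reproducibly lower yield and overrepresented motifs indicate that her range is probably truncated.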